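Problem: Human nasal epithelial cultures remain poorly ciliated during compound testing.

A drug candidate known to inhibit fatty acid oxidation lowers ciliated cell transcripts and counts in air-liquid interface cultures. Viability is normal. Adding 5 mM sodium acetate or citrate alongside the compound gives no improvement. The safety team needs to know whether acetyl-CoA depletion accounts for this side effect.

Possible cause: The additive may be blocking differentiation too. Both salts can do so at this concentration in mouse airway cells, even with pH corrected. Feedback on fatty acid oxidation is plausible but unproven. Such suppression can conceal a rescue, and finding increased acetyl-CoA would not expose it. The evidence is limited and results differ between laboratories, so check your nasal cells directly.

1. Set up vehicle, compound, additive alone, and compound plus additive side by side in at least three independent cultures. Balance sodium and pH. Collect day 0 material to verify normal marker induction.

2. Read the additive-only result before anything else. Label mean log expression in the four groups V, I, S, and B, respectively. Fractional recovery is (B − I)/(V − I), but even a perfect bypass should reach only about (S − I)/(V − I). If the additive lowers markers as far as the compound does, this limit is zero. Record the rescue as uninformative.

3. If the additive suppresses markers, dilute it until differentiation is normal and repeat the rescue. Only then measure acetyl-CoA replenishment. A usable dose may not exist. If a harmless dose reaches the relevant pool, interpret the rescue normally.

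4. Without the candidate drug, restrict cytosolic acetyl-CoA from the start of differentiation. In separate wells, inhibit SLC25A1 with 2 mM benzenetricarboxylate and ATP citrate lyase with 60 µM SB204990. These starting doses are unvalidated. Count mature cells around day 10, or later if your controls mature more slowly.

5. Verify depletion, for example by histone acetylation, because ACSS2 can compensate using acetate. Blocking this route can reduce ciliation, but these two inhibitors may leave it intact. Try knocking down either target or using BMS-303141 before accepting a negative.

6. Treat poor differentiation in healthy cells as consistent with a cytosolic shortage. Normal differentiation despite verified depletion argues against one, so investigate alternatives such as protein glycosylation. Neither outcome addresses mitochondrial acetyl-CoA.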